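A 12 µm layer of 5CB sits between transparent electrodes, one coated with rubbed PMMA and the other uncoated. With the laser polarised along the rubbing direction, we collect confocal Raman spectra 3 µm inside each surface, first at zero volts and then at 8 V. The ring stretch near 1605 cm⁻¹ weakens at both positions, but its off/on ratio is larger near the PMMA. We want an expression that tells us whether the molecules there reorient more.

Begin with what the detector counts. At stage height z and voltage V, the ring stretch intensity is

S = G(z,V) × A(z,V),

where A describes orientation and G describes how efficiently the microscope excites and collects from the focal volume. Dividing off by on gives

S_off/S_on = (A_off/A_on) × (G_off/G_on).

The second factor would cancel if G stayed fixed. However, switching changes the refractive index, which shifts and distorts the focus even with the stage still. The effect varies with depth, so it can account for most of a gap that looks like different anchoring.

To eliminate G, we need a polarisation-insensitive band from the same volume. In 5CB this lies at 625 cm⁻¹, and its intensity is N = G × b, with b constant. Hence S/N = A/b, and

R = (S_off/N_off)/(S_on/N_on) = A_off/A_on.

The raw ratio is therefore R multiplied by the optical factor N_off/N_on, which you must measure in your own cell.

The derivation dictates the procedure.

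1. Confirm that b is constant by rotating the polarisation on a uniformly aligned, untwisted cell. N should hold steady while S oscillates. Otherwise the correction fails.
2. Keep the sampled volume small with a thin coverslip and a small pinhole.
3. Locate the interface from the depth maximum of a marker, such as roughly 1 mM [Fe(bipy)₃](BArF)₂ in 0.5 µm of PMMA, seen at 1486 cm⁻¹ with 532 nm excitation. It tracks focus but cannot replace N, because it occupies a different volume.
4. Measure S and N in both states at each depth, polarised along the rubbing, and calculate R. For independent errors, add the four fractional uncertainties in quadrature.
5. Judge initial ordering from S_off/N_off, and check vertical alignment by confirming that field-on spectra at 0° and 90° coincide.

Only a gap surviving in R supports different reorientation. Since A is averaged over the focus, equal values cannot exclude a thin anchored layer.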